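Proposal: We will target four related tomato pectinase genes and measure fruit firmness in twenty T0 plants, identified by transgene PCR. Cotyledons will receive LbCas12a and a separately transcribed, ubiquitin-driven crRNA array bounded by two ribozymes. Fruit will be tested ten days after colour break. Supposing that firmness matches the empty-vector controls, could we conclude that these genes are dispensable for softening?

Review: The argument treats machinery that is capable of a change as evidence that the change is complete. Wherever an assembly underperforms its parts, that assumption turns a partial intervention into a false negative.

Cas12a can process this array, but in rice the same layout can leave working alleles in most transformants. If tomato is similar, surviving pectinase could soften the fruit, and you would wrongly dismiss the genes.

Please add a construct with hammerhead and HDV ribozymes flanking each crRNA, still under a separate strong Pol II promoter. In rice, it takes both features to approach complete biallelic editing. As the mechanism is unknown and laboratories report conflicting outcomes, compare the designs in tomato with identical spacers and at least 30 lines each. Sequence the targets, and interpret firmness only in confirmed quadruple biallelic knockouts.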